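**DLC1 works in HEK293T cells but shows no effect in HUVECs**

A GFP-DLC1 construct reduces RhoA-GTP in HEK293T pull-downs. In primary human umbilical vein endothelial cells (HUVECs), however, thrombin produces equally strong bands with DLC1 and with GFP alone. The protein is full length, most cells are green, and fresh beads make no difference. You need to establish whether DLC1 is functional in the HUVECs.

**Likely cause.** Endothelial DLC1 can suppress Rho at the basal membrane while leaving bulk activation intact. Success in HEK293T cells does not show that a lysate can reveal this.

**Remedy.** Switch to total internal reflection fluorescence (TIRF) imaging of dT-2xrGBD, a probe that relocates to endogenous Rho-GTP. TIRF isolates the affected plane.

1. Express a little probe with GFP, DLC1 or inactive DLC1-R677E in equally dense HUVECs on fibronectin-coated glass.
2. Lock the focus and angle. Record at 10-second intervals from 3 minutes before thrombin until 12 minutes after.
3. Divide each cell's background-corrected mean footprint signal by its prestimulus average.
4. Compare the 2-minute values over at least three independent experiments.

**Reading the outcome.** Functional DLC1 should flatten the trace while both controls gain roughly half. That estimate has little data behind it, so size the experiment from your own pilot. An unchanged parallel pull-down, corrected for total RhoA, then points to local inhibition.

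**If traces drift.** Check for contraction or lifting using cell outlines, vehicle and an inert membrane marker.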